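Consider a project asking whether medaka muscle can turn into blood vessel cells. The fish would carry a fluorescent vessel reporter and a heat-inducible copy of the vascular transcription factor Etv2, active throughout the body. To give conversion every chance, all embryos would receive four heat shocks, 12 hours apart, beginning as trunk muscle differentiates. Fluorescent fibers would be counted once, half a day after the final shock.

**1. If no fibers light up, does that show that medaka muscle cannot convert?**

No. In zebrafish embryos with body-wide, heat-inducible Etv2, a single shock at 24 hours postfertilization turns on a vessel reporter in muscle, whereas four shocks 12 hours apart leave no positive fibers at 72 hours. Four also dim the native vessels and cause swelling around the heart. The cause of the lost response is unresolved, as is its reach into other species. If medaka behave similarly, the proposed schedule would erase the very response being sought. Long exposure is not always harmful, though, since several continuous days of ETV2 produce early vessel cells in some human cultures.

**2. How should the experiment be arranged?**

Divide one clutch among zero, one, two and four shocks, starting all heated groups at the same stage. Choose that stage by anatomy, because medaka develop more slowly than zebrafish. Give siblings lacking inducible Etv2 identical heating, so that the effects of heat can be recognized.

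Examine the embryos about 12, 24 and 48 hours after the first shock, with later observations as their slower development requires. Count reporter-positive cells outside the native vessels, including any that no longer look like fibers. Record native vessel appearance, blood flow and swelling around the heart. Also score every group 48 hours after its own last shock, so that each has had equal time to recover.

**3. Supposing one shock produces a response, which schedule should the project adopt?**

If four shocks equal one in both response and health, either is acceptable. If the signal vanishes after four but comes back, lengthen the recovery before counting. If it remains absent and the embryos are sick, use one shock, with weaker or muscle-restricted induction as options to test should repetition be needed. If it remains absent in healthy embryos, adopt the single shock.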